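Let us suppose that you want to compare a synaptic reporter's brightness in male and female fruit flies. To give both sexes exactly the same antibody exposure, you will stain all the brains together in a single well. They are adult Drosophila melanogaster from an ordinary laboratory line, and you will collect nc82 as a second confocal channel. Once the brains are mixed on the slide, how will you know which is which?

Many of you will suggest DA1, the glomerulus famous for being bigger in males. It is useful support, but if you stop there you leave the strongest evidence unread.

Switch off the reporter channel, so that it cannot sway you, and scroll through the raw nc82 stack. Find the peduncle of the mushroom body. The neuropil wrapped around it is the ring. Now look above the central complex for a band crossing the dorsal protocerebrum. That is the arch, and out to the side, where it joins the ring, is the junction. All three are visibly bigger in males, and statistically each stands out more than DA1. Finish with the pars intercerebralis at the dorsal midline, which is also bigger in males.

With even staining and normal sex determination, someone who knows these places gets essentially every brain right. Learn them from known specimens at equal depths, then try about 20 fresh flies per sex under a friend's code. When you get all or nearly all correct, go ahead with the shared well and sex each brain before measuring brightness.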